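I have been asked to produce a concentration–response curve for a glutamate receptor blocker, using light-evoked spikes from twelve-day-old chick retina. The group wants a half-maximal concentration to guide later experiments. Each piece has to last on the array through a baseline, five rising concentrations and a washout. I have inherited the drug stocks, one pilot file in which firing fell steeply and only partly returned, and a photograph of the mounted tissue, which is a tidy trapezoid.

My curve will credit the drug with every lost spike, so I need tissue that would otherwise keep responding. That trapezoid worries me. Corners in chick retina tend to set off spreading depression, and a wave passing during a dose could look like potent block. Normalising to baseline would not separate the two. I cannot tell which happened in the pilot, so I will not fit it.

I will cut discs by hand, about 2–3 mm wide, in oxygenated, high-magnesium Ringer under infrared light. Anything that folded on the filter paper stays out, even if my disc then covers fewer electrodes. Every point on the outline gets rounded before transfer, and I will pare off the forceps marks without making new angles. A drawing will do for orientation.

Before dosing, I want steady flash responses across the array, and I will keep watching for a travelling milky edge. Since the value of rounding is known only from practice, I will also run drug-free pieces for the full duration to see whether my preparation holds.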